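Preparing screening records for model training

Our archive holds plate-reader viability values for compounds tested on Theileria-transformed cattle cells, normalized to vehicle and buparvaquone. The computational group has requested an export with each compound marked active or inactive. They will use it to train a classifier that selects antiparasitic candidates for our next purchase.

These values come from host metabolism, which can remain normal for days despite parasite losses rivaling buparvaquone's.

1. Mark viability-only records "undetermined." Otherwise the classifier may learn to reject host-sparing actives and favor poisons.
2. Image compounds irrespective of viability, because preselection preserves that bias.
3. Count stained parasite nuclei per cell, which captures partial losses. Score at least 50 cells per condition in three experiments.
4. Assign labels from 1 − (treated count / vehicle count), calling reductions beyond three vehicle standard deviations active. Export only these labels, so that the model learns parasite effects.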